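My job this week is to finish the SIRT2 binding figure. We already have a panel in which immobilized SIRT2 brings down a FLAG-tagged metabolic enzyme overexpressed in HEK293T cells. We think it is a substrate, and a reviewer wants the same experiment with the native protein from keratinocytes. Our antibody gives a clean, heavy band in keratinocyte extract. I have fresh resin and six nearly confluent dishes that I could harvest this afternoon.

I should hold off until tomorrow. Overexpression may have swamped deacylation in the HEK293T cells, leaving modified prey for the resin. At native levels the protein could be mostly deacylated product, and my heavy band would look just the same. Once I lyse, an inhibitor cannot recover what was lost.

Three dishes therefore get 10 mM nicotinamide today and three get vehicle. At 24 hours I will check viability, lyse cold, and set up bait and tag-only tubes for both conditions, using roughly 500 µg lysate per 30 µg bait. They will turn overnight at 4°C with no NAD⁺ added and get five washes. Each eluate will be normalized to its own input.

I will reserve a dish per condition for immunoprecipitation, adding 10 mM nicotinamide and 1 µM trichostatin A at lysis, and probe for acetylation, propionylation and other acyl marks. The precedent is slim, so those blots will guide any change of dose. Even with better capture, our reply cannot claim a substrate without showing deacylation directly.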